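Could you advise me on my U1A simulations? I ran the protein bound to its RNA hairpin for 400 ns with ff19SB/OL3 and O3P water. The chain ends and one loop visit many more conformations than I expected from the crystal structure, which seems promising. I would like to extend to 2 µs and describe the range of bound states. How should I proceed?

Such motion can arise when polarizable O3P, paired with ff19SB/OL3, disorganizes a protein. This can take only hundreds of nanoseconds, starting at long loops, termini and metal sites. View your mobile regions and calculate protein RMSD separately from RNA before calling them new states.

For production, restart from the crystal structure in fixed-charge water, running both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. OPC can look sound at 500 ns yet disrupt interfaces and intricate RNA folds over microseconds. The interface evidence is thin, so compare interface and RNA tertiary contacts throughout both sets.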